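A quick look at the blot suggests that plasmin hardly cuts annexin A2, a surface protein of blood vessel cells, since blocking plasmin leaves a similar fragment. In fact, a second protease makes a nearly identical cut, and preserving the protein takes two inhibitors. Either of two interchangeable contributors can look idle when blocked alone.

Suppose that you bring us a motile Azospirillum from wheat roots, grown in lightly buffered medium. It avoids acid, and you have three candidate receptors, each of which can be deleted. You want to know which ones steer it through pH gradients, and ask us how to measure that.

Your receptors could overlap as the proteases do, with avoidance as their shared product. Deleting them individually might then acquit a true sensor. This happens in Helicobacter pylori, though in your organism it is only a suspicion.

Delivery matters separately. In H. pylori, mutants that form no band minutes after an acid bolus can still flee a gradient, probably because the bolus acidifies everything.

We recommend filming the first 30 seconds around a needle releasing 25–100 mM HCl, starting near 0.4 picolitres per minute into 270 µl. Confirm that bulk pH holds and wild type retreats. Then test singles, pairs and the triple deletion. Overlap should appear as escape that survives single deletions but fails in a combination.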